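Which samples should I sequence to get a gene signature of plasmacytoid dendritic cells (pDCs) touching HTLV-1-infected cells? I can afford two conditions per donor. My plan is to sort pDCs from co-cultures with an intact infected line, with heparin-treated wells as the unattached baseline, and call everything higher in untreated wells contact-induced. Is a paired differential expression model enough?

HTLV-1 on intact cells is packed in a surface matrix, where competitors of free-virus attachment may fail. Heparin can actually raise pDC contacts and interferon, perhaps by bridging, so your signature could come out backward. Use pDCs separated from infected cells by a 0.4 µm transwell as the baseline, then fit your donor-paired model against direct co-culture. Evidence on heparin is limited, so you can check its direction cheaply by counting conjugates at 4–5 hours and assaying interferon at 20–24 hours. A transmission assay cannot substitute, since it may stay flat while sensing increases.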